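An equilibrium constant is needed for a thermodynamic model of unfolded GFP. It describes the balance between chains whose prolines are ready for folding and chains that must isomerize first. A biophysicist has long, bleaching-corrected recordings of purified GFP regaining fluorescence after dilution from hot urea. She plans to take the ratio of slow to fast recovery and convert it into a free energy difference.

Separate any maturation amplitude before taking the ratio. The reason follows from how each molecule becomes fluorescent.

Mature chains with correct proline isomers fold at k1, while those with incorrect isomers are conventionally assigned k2. Any immature chains must fold and then oxidize. Oxidation is much slower, around 0.02 min⁻¹ for GFP, so this branch approximates one exponential with rate k3. Independent populations add, giving

F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)].

Chemically reduced chromophores also await oxidation. Therefore, denature the same variant with 5 mM dithionite, dilute into aerated buffer without it, and fit a single exponential. Its rate should equal the freely fitted k3 if the third branch is maturation. A match supports this indirectly, and oxygen removal offers another check. A mismatch leaves aggregation or trapping to investigate.

Given a match, only A1 and A2 count toward folding. Assuming they reflect equilibrated isomer populations, K = A2/A1 and ΔG = −RT ln K. Pooling both slower phases would overstate K by A3/A1, a substantial error because A3 is typically 10–20% of all recovery.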